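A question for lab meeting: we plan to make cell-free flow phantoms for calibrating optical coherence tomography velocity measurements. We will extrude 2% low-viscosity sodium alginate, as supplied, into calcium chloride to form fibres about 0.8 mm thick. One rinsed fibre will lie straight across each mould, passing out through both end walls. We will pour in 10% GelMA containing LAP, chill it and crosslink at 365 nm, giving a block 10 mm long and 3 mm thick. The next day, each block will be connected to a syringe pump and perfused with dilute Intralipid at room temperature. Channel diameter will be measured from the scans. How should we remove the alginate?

Each fibre is short, straight and exposed at both ends, and it is held together only by calcium. The standard answer is therefore to chelate the calcium and flush out the liquefied alginate. With no cells present and a night to spare, you can soak generously.

If a properly soaked block still refused to perfuse, my first suspect would be GelMA that had entered the fibre before curing. It would crosslink into a network that no chelator could dissolve. However, gelatin chains are large and move slowly through alginate, and chilling largely immobilises them. Over a few minutes I would expect penetration of tens of micrometres, against a radius of 400. That suggests a thin skin on the wall, with a plug becoming plausible only after a long warm hold. Since you measure diameter from the scans, slight narrowing matters little.

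The alginate itself should not become covalently fixed, because the unmodified polymer has no methacrylate groups. Chelation should also leave cured GelMA intact, as that network does not depend on calcium. Access is reasonable too, since a small chelator can cross the roughly one millimetre of overlying gel within hours, without relying on the channel ends.

Pulling the fibre out is tempting, but soft alginate can snap, and any interlocked skin could tear the wall you want to image. Soaking may swell the block somewhat, though measuring the channel during perfusion accounts for that.

I would demould the cured blocks, soak them overnight at room temperature in plenty of gently agitated 50 mM EDTA at about pH 7.5, then slowly flush and rinse with the buffer used to dilute your Intralipid. Chill promptly after pouring to limit GelMA entry. Scan the first block along its length during perfusion, confirming that Intralipid fills an even lumen, before making the rest. I am quite confident, about nine chances in ten, that this will give you usable channels.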